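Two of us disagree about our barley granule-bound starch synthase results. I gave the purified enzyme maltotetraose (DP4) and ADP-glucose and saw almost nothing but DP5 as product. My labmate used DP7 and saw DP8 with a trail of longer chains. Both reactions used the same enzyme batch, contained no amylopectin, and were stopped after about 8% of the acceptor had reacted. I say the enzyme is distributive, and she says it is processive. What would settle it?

The natural first move is to repeat the DP7 reaction and test it against Poisson statistics. That would settle little, because the test assumes all chains react equally fast. Activity climbs roughly threefold between DP7 and DP8, so rebinding alone could extend about 12% of her products again, where Poisson predicts 4%. Meanwhile, your products never reached the lengths where processivity appears.

Instead, start one reaction from DP9 and another from maltotriose, each at 5 mM with 7.5 mM ADP-glucose. Take samples from very low conversion until just before donor exhaustion. In the short reaction, watch for DP7 piling up ahead of a shallow tail.

Separately, determine relative rates k(n) for each length n below saturation. Calculate distributive molar profiles using dc(n)/dt = k(n−1)c(n−1) − k(n)c(n), and compare both reactions at matching glucose incorporation. Excess multiple additions on DP9 support processivity if their share of products extrapolates above zero at zero conversion.

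You may each be right for different lengths, although product profiles show retention only indirectly.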